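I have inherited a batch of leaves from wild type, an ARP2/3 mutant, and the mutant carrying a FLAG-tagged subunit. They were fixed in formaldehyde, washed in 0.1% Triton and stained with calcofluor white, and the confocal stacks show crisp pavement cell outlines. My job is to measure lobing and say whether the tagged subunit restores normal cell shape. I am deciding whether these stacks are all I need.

Aldehyde followed by Triton would worry me if I were staining the tag, since ARP2/3 can wash out unless it is crosslinked with MBS before and during fixation. But my signal comes from calcofluor bound to wall glucans, which Triton leaves in place. The lobes formed while the leaves were alive, and losing the complex afterward cannot undo them. I will use these stacks, segment complete cells blind to genotype, and measure area, circularity and lobe number. Then I will compare leaves of matching age, with plants as replicates.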